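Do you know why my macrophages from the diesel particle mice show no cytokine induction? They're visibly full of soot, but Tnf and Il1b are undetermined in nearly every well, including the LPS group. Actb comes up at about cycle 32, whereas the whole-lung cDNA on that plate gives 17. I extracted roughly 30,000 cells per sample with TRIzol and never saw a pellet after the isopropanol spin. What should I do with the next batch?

You most likely lost the RNA during precipitation. Actb is 15 cycles behind whole lung, or roughly 30,000-fold lower, so even induced cytokines could be undetectable. Your cells would yield only tens of nanograms, which makes an invisible, easily discarded pellet.

Next time, lyse the cells immediately in the buffer from a low-input column kit, spin out the soot before adding ethanol, treat with DNase on the column and elute in about 14 µL. If you stay with TRIzol, add 15 µg of GlycoBlue to the aqueous phase, precipitate with isopropanol for an hour at -20°C and spin cold at 12,000 g for 30 minutes. Wash with 75% ethanol, dry briefly and dissolve in 10 µL. Reverse transcribe as much as the reaction allows, and skip the NanoDrop, which is unreliable this low.

Carryover of phenol or soot could also inhibit the enzymes. To check, reverse transcribe lung RNA with and without some leftover extract. A later Actb in the mixture means you need a column cleanup. If soot-free samples are equally poor, particles are not the main problem.

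Practice on 30,000 spare macrophages before using more mice, aiming for Actb in the low to mid twenties or earlier and clear Tnf induction with LPS. If you still fall short, pool animals or preamplify your targets.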